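When does an identifying mark stop identifying? The routine PCR for Listeria serotypes works for most common clones, but some other strains, often environmental, give the bands of serotype 1/2b while bearing different surface antigens. Repetition reproduces the overcount, and exposing it takes independent evidence, such as serology. Any mark may have owners that its first survey missed.

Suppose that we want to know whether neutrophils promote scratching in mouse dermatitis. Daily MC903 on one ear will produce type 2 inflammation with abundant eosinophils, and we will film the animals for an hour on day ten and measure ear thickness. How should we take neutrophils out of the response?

The customary choice, anti-Ly6G (1A8), selects by a single mark, as the PCR does by a single pattern. Inflamed skin is the unfamiliar collection, and eosinophils are the possible impostors. Losing them would make neutrophils seem responsible for too much itch. Here, however, the mistaken cells would be gone, so better identification must be backed by another experiment.

In type 2-inflamed lung, many eosinophils can bear Ly6G and decline under 1A8, probably as direct targets. For skin this is a suspicion to test. Measure Ly6G on eosinophils from inflamed ears of mice given no antibody. Then use 1A8 against isotype, obtaining absolute counts of both cell types without Ly6G and checking cytospins. If eosinophils decline, add anti-CCR3 and its own control. Less scratching with 1A8, but not with equally thorough eosinophil removal, would support a neutrophil role.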